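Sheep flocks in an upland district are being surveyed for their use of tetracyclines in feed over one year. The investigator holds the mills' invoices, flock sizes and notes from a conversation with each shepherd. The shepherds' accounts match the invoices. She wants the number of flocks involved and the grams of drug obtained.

Start with how a purchase leaves a trace. Let M be the flocks supplied by mills and V those supplied only by veterinarians. With these two routes, the total is M + V.

Invoices reveal M. If shepherds recall their mill orders and a fraction r of the other flocks report their premixes, interviews reveal M + rV. Agreement therefore implies only that rV = 0. Either nobody bought solely from a veterinarian, or nobody who did mentioned it, perhaps because a short outbreak treatment was forgotten.

Separating these explanations requires observing V directly:

1. Gather prescriptions and sales from all practices attending each flock.
2. Assign every prescription to a mill delivery, a practice sale or no purchase, and check deliveries for missing prescriptions.
3. Count each flock with any purchase or reported use once, keeping unfilled prescriptions apart.
4. Compute grams as feed kilograms × concentration in mg/kg ÷ 1000.

In dairy cattle, V can be about as large as M. That rests on little evidence and may not hold for sheep, so treat M as a lower bound until V is measured.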